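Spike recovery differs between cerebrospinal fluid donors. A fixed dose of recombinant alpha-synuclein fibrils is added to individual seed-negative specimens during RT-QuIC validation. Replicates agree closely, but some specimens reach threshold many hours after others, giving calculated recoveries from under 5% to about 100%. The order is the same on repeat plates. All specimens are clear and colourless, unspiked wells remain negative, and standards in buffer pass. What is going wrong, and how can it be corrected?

The likeliest cause is matrix inhibition that varies between donors. CSF components, especially lipoproteins, can slow synuclein aggregation, so buffer standards misread the delay as fewer seeds. Because time to threshold tracks the logarithm of dose, a few hours can look like a tenfold loss. Trace blood can also inhibit, even in colourless specimens, so check the red cell counts.

To confirm it, dilute a few slow and fast specimens 1:2, 1:4, 1:8 and 1:16 in buffer, then add the same spike to each and to buffer alone. Times should converge as the inhibitor is diluted out. Measuring total protein, ApoA1, ApoE and haemoglobin may help identify it, as slower specimens tend to have more ApoA1 and ApoE combined.

I would try these corrections in order:

- Adopt the smallest dilution that brings donors into agreement, then recheck sensitivity with weak positive patient specimens, since their seeds are diluted too.
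- Prepare standards in pooled negative CSF at that dilution, since CSF can slow or speed seeding depending on the assay. This corrects the average bias, though not individual differences.
- If dilution costs too much sensitivity, capture the seeds by immunoprecipitation and wash away the matrix, validating recovery through that step.

Allow enough run time for the slowest donors. Run a spiked companion well for each specimen, and report negatives with a delayed spike as inhibited or inconclusive. Avoid applying donor-specific correction factors, because recombinant and patient seeds may respond differently. Treat lag-based quantities across donors as approximate, and if recovery remains uneven, report results qualitatively or quantify by endpoint dilution.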